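Dear student,

A cell packed with the receptor P2Y1 recruits arrestin, its signalling partner, before any drug arrives. So many copies are spontaneously active that adding a stimulant may change nothing, and a sound receptor looks dead.

Bacterial sensors built on the activator BjaR suffer similarly. When it is plentiful, it switches on the reporter without inducer, and the sensor seems poor. In both cases, surplus protein creates a background that passes for failure. Now to your plan.

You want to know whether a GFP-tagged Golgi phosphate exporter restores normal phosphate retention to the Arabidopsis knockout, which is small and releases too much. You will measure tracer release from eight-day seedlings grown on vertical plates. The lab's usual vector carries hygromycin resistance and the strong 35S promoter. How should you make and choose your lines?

That vector would also supply far more protein than the cell normally handles, and activity that is usually negligible could dominate your measurement. Your exporter corresponds to the receptor or activator, and phosphate release to their background signal. The route differs, though, and the analogy couldn't reveal it: a faint fraction reaches the plasma membrane, where it probably lets phosphate straight out. You might discard a working fusion.

Strong overexpression of this exporter can raise efflux as much as deletion, even with growth rescued and most fluorescence in the Golgi. So make at least two native-promoter lines, and check their transcript levels against wild type. Assay them beside wild type and the knockout, loading tracer for two hours, washing cold, and following release into unlabelled phosphate. Judge the fusion on those lines, and keep any 35S plants for a separate gain-of-function experiment.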